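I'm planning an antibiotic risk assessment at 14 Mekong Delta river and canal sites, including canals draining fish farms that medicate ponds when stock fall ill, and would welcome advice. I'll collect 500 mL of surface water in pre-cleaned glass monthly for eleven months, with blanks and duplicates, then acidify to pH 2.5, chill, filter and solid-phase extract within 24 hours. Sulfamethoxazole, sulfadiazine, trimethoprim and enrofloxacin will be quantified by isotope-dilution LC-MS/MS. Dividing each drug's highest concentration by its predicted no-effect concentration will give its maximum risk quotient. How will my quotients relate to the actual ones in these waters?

With prompt extraction, blanks and isotope dilution, you should get accurate concentrations for each bottle, so it is tempting to treat the highest as the maximum for those waters.

That requires a visit to coincide with a peak, however. Farms medicate for a few days when fish fall ill and release the drug during water exchange. Flow and tides then dilute the pulse over hours to days, while sunlight and sediment also remove enrofloxacin. The sulfonamides and trimethoprim last longer, but are still flushed away. As a rough estimate, a peak lasting three days has a one in ten chance of meeting a monthly visit. Even with five such events at a site, you would miss them all about 60% of the time, and you would usually miss the largest. Near an outlet, peaks could plausibly be ten times background or more, enough to turn a quotient of 0.2 into one above 1.

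The gap should be smaller in the main rivers, where many inputs are mixed. In farm canals, arrange for farmers to tell you about treatments, and sample at discharge and at least daily for several days afterwards. Passive samplers can reveal exposure between visits, although they average out peaks.

For your chosen no-effect concentrations, the monthly quotients will therefore underestimate the true maxima, probably substantially in farm canals. A value above 1 flags a concern, but one below 1 does not establish low risk.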